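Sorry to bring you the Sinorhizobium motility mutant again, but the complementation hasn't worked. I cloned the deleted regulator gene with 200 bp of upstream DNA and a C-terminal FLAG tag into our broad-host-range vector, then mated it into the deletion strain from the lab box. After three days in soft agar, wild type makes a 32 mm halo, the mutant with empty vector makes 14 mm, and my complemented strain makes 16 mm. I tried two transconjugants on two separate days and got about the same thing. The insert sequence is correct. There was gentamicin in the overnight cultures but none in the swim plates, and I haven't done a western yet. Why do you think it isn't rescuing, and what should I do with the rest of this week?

My best bet is that the construct isn't making enough functional regulator. Two transconjugants behaving alike argues against a bad clone, so I'd consider these causes, in order:

- The FLAG tag may interfere, especially if the DNA-binding domain is C-terminal, as in VisN, VisR and Rem. An untagged version fixes that.
- The 200 bp may lack the full promoter. Use about 500 bp, or the operon's promoter if the gene lies downstream in one.
- The strain may have a polar deletion or a second mutation. Polarity calls for supplying the downstream genes, and a second mutation for remaking the deletion.
- The plasmid may be lost or give the wrong dose. Selection fixes loss, although loss alone usually leaves partial rescue or flares. Excess regulator calls for a single copy.

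Today, check the gene's neighbours, confirm the deletion by PCR and send the junction for sequencing. Check that your wild type is the mutant's actual parent, since lab lineages differ in motility. Order primers for an untagged construct with the longer upstream region and native stop codon, which addresses both leading suspects.

Tomorrow, set up fresh 0.3% swim plates with and without gentamicin. Include wild type carrying each plasmid as soon as you can mate them in, because a smaller halo with your construct would suggest interference or excess dose. If you still have the old plates, streak from the halos without selection and patch 50 colonies onto gentamicin. Mostly resistant colonies would rule out plasmid loss.

Midweek, run the FLAG western on exponential cultures, with the empty vector strain and a FLAG-positive control. No band points to expression or stability, while a band leaves the tag, dose and strain in play.

Aim to have the new construct ready to mate by Friday. If it also fails, restore the gene at its native locus. Rescue there implicates polarity or plasmid expression, while continued poor swimming points to a mutation elsewhere.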